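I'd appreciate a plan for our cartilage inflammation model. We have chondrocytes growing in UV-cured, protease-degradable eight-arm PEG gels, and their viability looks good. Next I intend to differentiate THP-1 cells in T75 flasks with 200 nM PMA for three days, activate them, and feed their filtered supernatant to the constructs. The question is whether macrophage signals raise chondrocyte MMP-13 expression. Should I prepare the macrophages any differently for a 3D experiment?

Standard flask differentiation suits this design, because only supernatant reaches your gels. Casting monocytes first and adding PMA later is meant for THP-1 cells that must sit inside PEG during radical curing, which mature macrophages may tolerate badly. That effect varies by lab and would need a viability pilot if you moved to embedded coculture.

Finish the PMA treatment, rinse twice, and activate. Wash off the stimulus, collect medium conditioned by the cells, and apply it at a fixed dilution. Compare MMP-13 with constructs given identically handled medium from cell-free flasks.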